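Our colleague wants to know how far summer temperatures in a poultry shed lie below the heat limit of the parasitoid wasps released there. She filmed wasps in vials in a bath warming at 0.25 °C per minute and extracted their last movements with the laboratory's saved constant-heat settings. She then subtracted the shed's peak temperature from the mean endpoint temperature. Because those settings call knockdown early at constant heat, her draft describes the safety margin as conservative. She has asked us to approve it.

First score a subset of these ramp videos by eye, covering every treatment, and calculate automated minus manual endpoint temperature. Any positive difference passes degree for degree into the margin as safety that the wasps do not have.

The word "conservative" assumes that the bias has the same direction in both assays. Missed twitches can make static knockdown early, yet the same threshold can make a ramp endpoint late, probably because bubbles or debris register after coma. At her ramp rate, one false detection twelve minutes late would widen the margin by 0.25 × 12 = 3 °C.

She should also run dead wasps through the full ramp, take their maximum signal per 15-second bin as the new threshold, and rescore the live recordings in the same bins. Any endpoint well after activity collapses needs checking on the video. She can then recompute the margin from validated endpoints.

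Evidence for this bias is too narrow to supply a standard correction. Meanwhile, the draft should say that the margin is unvalidated and more likely too wide than too narrow.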